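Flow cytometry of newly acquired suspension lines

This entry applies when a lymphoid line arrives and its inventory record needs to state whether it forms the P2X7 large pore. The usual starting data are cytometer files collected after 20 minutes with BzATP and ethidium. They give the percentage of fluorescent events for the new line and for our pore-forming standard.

1. Prepare separate ethidium and TO-PRO-3 tubes for both lines. This matters most, because cells can match the standard for ethidium yet exclude the larger TO-PRO-3, which a canonical pore passes.
2. Include vehicle, agonist, and agonist plus selective antagonist for each dye, so that uptake can be attributed to P2X7.
3. Acquire continuously for at least 20 minutes at 37°C with controlled pH. A final reading cannot reveal delayed entry.
4. Gate out debris, doublets and cells that were already damaged, since leaky membranes admit either dye.
5. Place each positive gate at the vehicle mean plus three standard deviations, because backgrounds differ between dyes. Record percentages and onset times.
6. Enter "canonical pore supported" only for antagonist-sensitive uptake of both dyes. For ethidium alone, enter "ethidium permeable, large pore not detected" with the conditions, and extend stimulation to check for slow entry.
7. Troubleshoot any run in which the standard excludes TO-PRO-3, because a negative is then uninterpretable.

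Evidence for this mismatch is limited to epithelial cells, so each lymphoid line needs its own check.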